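A microscopist would naturally assume that a protein which glows more brightly when purified needs less laser power in an animal. In zebrafish embryos, some StayGold proteins lose their expected advantage, for unknown reasons, and images come out underexposed.

Likewise, a laboratory-adapted bird virus promises more sequencing reads than field isolates deliver, possibly because it grows to higher levels. In both cases, the benchmark describes something other than the sample.

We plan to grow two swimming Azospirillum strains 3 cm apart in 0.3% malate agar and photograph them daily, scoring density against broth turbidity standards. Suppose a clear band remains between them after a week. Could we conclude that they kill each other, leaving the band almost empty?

That inference uses a scale made for other conditions, which can report only what would be true under those conditions. The broth standards correspond to the purified protein and the adapted virus. This time the suspected error is downward, and could turn a living population into evidence of killing.

Around swimming Bradyrhizobium, clear agar holds about 10⁷ viable cells per millilitre at 4 mm, a hundred times what steep extrapolation suggests. Gaps between colonies hold about 10⁸. Haze and advance swimmers probably contribute.

Azospirillum needs its own check. Disperse 100 µl from the band in 900 µl of diluent, and plate total dilutions of 10⁻² to 10⁻⁶. Add live/dead staining and a transfer to fresh medium. If the band shelters suppressed cells, these should show abundant survivors and renewed growth.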